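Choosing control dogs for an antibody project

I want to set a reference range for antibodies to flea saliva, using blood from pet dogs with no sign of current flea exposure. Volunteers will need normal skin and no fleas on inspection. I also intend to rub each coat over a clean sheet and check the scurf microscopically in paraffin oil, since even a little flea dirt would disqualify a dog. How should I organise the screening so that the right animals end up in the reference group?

Best answer: Add a wet-paper test before you admit any dog on a negative slide. In fingertip brushings from dogs like yours, paper reads positive more often than microscopy, mainly in lightly contaminated samples. Among dogs positive by either test on halved debris, microscopy flags only about half, against roughly nine in ten for paper. Slides alone could therefore admit the very dogs you mean to exclude.

However, bloody crusts can also give halos and cost you good controls, so check your first series as follows.

1. Brush the whole body vigorously with your fingertips. Remove hair, keep crusts out and halve the debris before using any oil.
2. Scan one half at ×40 in liquid paraffin under a 22 × 22 mm coverslip.
3. Scatter the other on folded white blotting paper, 37 × 100 mm. While it is dry, view it at ×40 and mark any crusts and any dark red, comma-shaped or round particles.
4. Add three drops of sterile water and allow ten minutes' drying. Tap off the debris if necessary and look for reddish halos. Read each test without knowing the other's result.
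5. Count halos from the characteristic particles as flea dirt and those from crusts as false positives. Halos at unmarked spots are inconclusive, so hold those dogs back.
6. Whenever only the paper is positive, examine the dog for scratched or bleeding skin.

If the extra halos come from flea dirt, the first thing to try for the remaining volunteers is both tests on halves, with either positive excluding the dog. Either half can be the only positive one. Splitting also lowers each test's chance of meeting a trace, so don't assume that it beats testing everything one way.

Describe your controls as having no flea dirt detected, and settle their eligibility before measuring any antibodies.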